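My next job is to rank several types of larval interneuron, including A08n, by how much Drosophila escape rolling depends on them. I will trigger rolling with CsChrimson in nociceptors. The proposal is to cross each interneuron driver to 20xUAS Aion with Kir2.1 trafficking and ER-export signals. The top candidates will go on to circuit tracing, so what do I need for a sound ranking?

Ranking by the drop after blue light is customary, but it assumes normal rolling beforehand. In A08n, this construct impairs the response before activation, and blue light still inhibits it, so my ranking could be distorted without looking wrong.

I'll use 5xUAS Aion, which still silences. For every driver, I'll compare unactivated, retinal-fed larvae with driver-only and effector-only controls. Where they differ, I'll exclude stray light, close Aion and retest. Recovery means improving light control, while a lasting deficit means trying lower expression and rechecking. I'll rank the drivers once their baselines match.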